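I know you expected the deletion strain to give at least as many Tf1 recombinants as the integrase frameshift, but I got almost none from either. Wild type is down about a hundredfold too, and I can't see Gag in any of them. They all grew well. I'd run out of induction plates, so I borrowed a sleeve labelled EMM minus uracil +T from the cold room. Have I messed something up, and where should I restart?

The borrowed plates are almost certainly the cause. "+T" usually means thiamine, which represses the nmt1 promoter driving Tf1. That would give healthy growth, no Gag and very few events in every strain, so this run says nothing about your deletion yet. Ask the plates' owner to confirm, then restart at induction.

- Pour EMM minus uracil without thiamine, with your usual supplements. Avoid yeast extract, which contains thiamine.
- Take fresh patches from your original master plates or frozen transformants, ideally four per strain. Don't use cells from the 5-FOA or later plates, which have lost the plasmid.
- Transfer lightly, because cells store thiamine and need roughly 16 to 20 hours of growth to switch the promoter on. Induce for your usual period, typically four days at 32°C.
- Include wild type and the integrase frameshift, and check Gag from a spare patch around day two before continuing to selection.

If Gag is still missing on fresh plates, run an old positive extract to check the blot, then retransform with verified plasmid. Otherwise, carry on and judge the deletion once wild type is back in its normal range. Before calling it integration-specific, compare its recombination with a stable, catalytically dead integrase mutant. The frameshift sets the bar too low, because the protein promotes recombination even without catalysis.

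It's an easy label to miss, and you should only have lost the time for one run.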